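A bacteriologist would expect a species' reference strain to have typical metabolism. Yet I read that the Gardnerella vaginalis reference secretes no detectable formate, a fermentation product that its relatives release, probably because one enzyme is truncated.

Likewise, the fungus Neurospora normally mutates duplicated DNA during sex, but a wild isolate popular for mapping hardly does, probably through a faulty gene. In both cases, a peculiarity of one trusted stock gets mistaken for normal biology.

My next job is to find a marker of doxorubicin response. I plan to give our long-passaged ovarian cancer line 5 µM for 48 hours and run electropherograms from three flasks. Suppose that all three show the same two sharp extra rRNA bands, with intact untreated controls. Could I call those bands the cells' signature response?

I too would be letting one stock define normal, with band shape in place of formate or mutation rate. The known complication here is Mycoplasma. Clean cells typically answer chemotherapy with diffuse rRNA fragments, and infection can replace these with discrete bands. My marker might work only in infected cultures. All three flasks would share the infection, and intact controls wouldn't reveal it.

Unlike an inherited defect, this can be cured. Before interpreting any bands, I'll test the cultures I used by Mycoplasma PCR. If they're positive, I'll repeat with clean or cured and retested cells. A switch to a smear would implicate infection, and I'll pursue only bands that persist.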